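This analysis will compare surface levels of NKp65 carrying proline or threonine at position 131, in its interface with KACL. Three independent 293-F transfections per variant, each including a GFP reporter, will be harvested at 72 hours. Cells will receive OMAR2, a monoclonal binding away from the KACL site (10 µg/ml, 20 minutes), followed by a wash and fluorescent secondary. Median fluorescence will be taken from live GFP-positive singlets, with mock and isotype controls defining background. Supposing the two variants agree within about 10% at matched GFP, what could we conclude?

My first question is whether equal fluorescence would really mean equal amounts of receptor. A substitution can alter antibody binding, and replacing a proline could affect the backbone beyond the residue itself. That would worry me with an antibody directed at the KACL interface, but OMAR2 binds elsewhere, and 10 µg/ml is usually near saturation for a good monoclonal. A modest affinity change should therefore barely alter occupancy, although a much faster off-rate could lose signal during the wash and secondary incubation. To produce false agreement, weaker binding would also have to be offset almost exactly by higher expression of that same variant. I find that coincidence unlikely.

Next I wonder whether the expression system could flatten a real difference. Strong expression in 293-F cells might saturate folding or export, so that both variants reach a similar ceiling. Matching on GFP largely accounts for differences in DNA delivery, and it also lets me check this with the data already collected. If staining rises with GFP, stays on scale and agrees in both dim and bright cells, a ceiling is not the explanation. A substantial folding or trafficking defect would normally still show up in this kind of transfection, though a subtle one might matter only at native expression levels.

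Provided both signals are well above the mock and isotype backgrounds, I would conclude that the proline and threonine variants reach comparable steady-state surface levels in 293-F cells, with no sign that the substitution causes a major expression defect. Differences of around 10% would remain unresolved. The result would not tell me whether the variants bind KACL or signal equally, but a large difference in KACL binding under these conditions would then point to the interaction itself, since receptor abundance could not readily explain it.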